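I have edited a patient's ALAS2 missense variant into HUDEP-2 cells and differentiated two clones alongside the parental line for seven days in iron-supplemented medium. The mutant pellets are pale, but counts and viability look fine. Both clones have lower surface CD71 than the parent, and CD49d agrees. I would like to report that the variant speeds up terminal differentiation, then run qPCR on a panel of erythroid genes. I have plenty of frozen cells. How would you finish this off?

Reporting faster differentiation could get the direction backwards. Heme-deficient, iron-loaded erythroblasts can lose both CD71 and CD49d while remaining less mature. One disturbance may shift both markers, so neither CD49d nor a second clone gives independent confirmation. Evidence for this reversal is narrow, so check your own cells.

1. Let morphology decide. Score coded May-Grünwald-Giemsa cytospins for proerythroblasts and basophilic, polychromatic and orthochromatic forms. Rely on nuclear condensation and cell size, because low heme alters cytoplasmic color.
2. Assess loading with Prussian blue and a labile iron probe, with and without added iron.
3. Differentiate with 1 mM 5-aminolevulinic acid to bypass ALAS2, then restage. More heme, more mature forms and fewer ring sideroblasts support a heme-dependent maturation defect.
4. If the mutants lag, harvest parental RNA earlier, when those cells look no more mature than the day 7 mutants. Do not match stages by sorting on these markers.

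Meanwhile, report lower CD71 and CD49d, noting that they may not track maturation here. Any claim about speed needs a time course.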